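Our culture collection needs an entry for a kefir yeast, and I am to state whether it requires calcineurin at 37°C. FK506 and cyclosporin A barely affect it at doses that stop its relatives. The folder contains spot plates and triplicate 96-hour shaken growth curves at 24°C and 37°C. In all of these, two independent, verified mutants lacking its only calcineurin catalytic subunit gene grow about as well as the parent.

A quick verdict from the drugs would understate dependence if both had left calcineurin partly active, as can happen in a tolerant strain. Mutant growth seen only on agar could also flatter it. Here, though, the gene is gone in two independent mutants, and they keep pace with the parent in liquid too. Neither concern applies, so the straightforward reading stands without further experiments. I will enter that this strain needs little or no calcineurin for growth at 37°C in the media tested, and attach the curves.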